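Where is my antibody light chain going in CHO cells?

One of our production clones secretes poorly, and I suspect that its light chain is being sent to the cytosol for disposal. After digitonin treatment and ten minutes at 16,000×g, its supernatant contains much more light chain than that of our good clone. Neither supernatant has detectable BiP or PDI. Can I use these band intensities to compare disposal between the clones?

A band like yours can come from two sources: light chain free in the cytosol, and light chain inside small ER-to-Golgi carriers that remain suspended at 16,000×g. BiP and PDI largely stay behind in the ER, so both sources give clean control lanes. Each band is thus an upper bound on the free protein extracted, and your clones might differ only in vesicle cargo.

Save some of each supernatant and clear the rest at 100,000×g for 30 minutes at 4°C. Blot everything, checking that the cleared liquid keeps Hsp90 and loses the vesicle marker ERGIC-53. Next, incubate cleared and uncleared samples with a bead-bound light chain antibody without detergent, using an irrelevant antibody as a control. Free chains should be depleted, while enclosed chains are out of reach.

Compare the clones using final supernatant / (final supernatant + both pellets), corrected for cell equivalents. There is too little evidence to predict the vesicle share, so measure both clones. Also confirm signal peptide cleavage, since cytosolic chains may never have entered the ER.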